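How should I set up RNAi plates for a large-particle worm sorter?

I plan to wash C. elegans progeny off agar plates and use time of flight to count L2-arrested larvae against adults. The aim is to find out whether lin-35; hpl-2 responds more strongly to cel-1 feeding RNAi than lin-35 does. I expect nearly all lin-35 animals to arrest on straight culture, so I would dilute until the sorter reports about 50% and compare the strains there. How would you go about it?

Don't make 50% a requirement. A condition that leaves lin-35 at only about 5% arrest still stops roughly half of lin-35; hpl-2 progeny, clearly more than either single mutant. Your rule would discard it, however you count the worms.

Copy that condition in full. Match cel-1 and vector cultures by OD600, mix them 2:1 by volume and seed the plates. Rear worms on OP50 at 20°C, give first-day gravid adults the mixture for 24 hours, then let them lay for 4 hours on fresh plates of it. Remove the mothers and keep the progeny at 20°C. Sort each genotype when its vector-only control reaches adulthood, checking your size gates under a microscope.

Dilution probably contributes to the low baseline, but the short, late feeding may account for much of it. If you need to adjust, first run lin-35 on 100%, 67% and 25% culture plus vector, all on one schedule. A sharp fall between 100% and 67% calls for fine steps, while high arrest at both calls for wider dilution or shorter exposure.

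For your first sort, put the double and both singles through the complete 2:1 protocol.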